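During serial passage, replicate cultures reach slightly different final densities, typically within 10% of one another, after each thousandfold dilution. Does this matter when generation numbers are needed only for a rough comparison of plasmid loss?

No, that variation is negligible for a rough comparison. Regrowth after a thousandfold dilution takes log2(1,000), or about 10 generations, and a 10% difference in final density changes that by only 0.14 generation. The error does not build up either, because a culture that finishes denser also seeds the next passage with more cells.

Count ten generations per passage, keep the dilution and transfer times consistent, and plot the plasmid-bearing fraction against cumulative generations. A correction is only worth making if cultures finish severalfold apart, in which case add log2 of the final density divided by the previous final density to that passage's ten.

Colony sampling will contribute much more uncertainty. Scoring 100 colonies at 50% retention gives a 95% interval of about ten percentage points either way.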